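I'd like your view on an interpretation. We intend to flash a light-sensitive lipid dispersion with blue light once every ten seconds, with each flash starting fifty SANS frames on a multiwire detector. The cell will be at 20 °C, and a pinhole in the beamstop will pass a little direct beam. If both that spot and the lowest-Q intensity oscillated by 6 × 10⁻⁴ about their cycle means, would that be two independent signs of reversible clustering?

Both signs come from one device, timed by the stimulus itself. A repeating error in that device could produce them together, and would outlast any amount of averaging or mean subtraction.

In polarization experiments, wire detectors can generate a frame-locked variation of about your size, probably during readout. Its phase varies across rows, so it stands out in small spots, imitating a transmission change, and it extends along their wires to low Q. Yours may not do so, but if it does, you would be counting one artefact twice.

Test it using lipid-free buffer, with identical flashes, trigger, frames, geometry and beamstop, and comparable statistics. The buffer should show no oscillation if clustering is the whole explanation. Leave the frames unnormalized by the spot, put the runs on a common scale, and remove each cycle mean. Subtract the buffer's variation from the dispersion's, and interpret only what remains.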